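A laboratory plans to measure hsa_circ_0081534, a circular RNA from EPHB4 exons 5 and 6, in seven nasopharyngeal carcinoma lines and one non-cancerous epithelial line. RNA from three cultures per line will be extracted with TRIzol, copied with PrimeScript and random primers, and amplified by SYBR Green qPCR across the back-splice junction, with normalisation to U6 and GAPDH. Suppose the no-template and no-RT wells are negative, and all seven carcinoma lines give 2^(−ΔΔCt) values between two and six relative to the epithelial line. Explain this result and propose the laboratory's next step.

The obvious reading is that hsa_circ_0081534 is two to six times more abundant in the carcinoma lines than in the epithelial line. Random primers copy circular RNA despite its lack of a poly(A) tail, and the negative wells argue against reagent contamination and genomic DNA.

This reading would be undone if the signal came from linear EPHB4 RNA, through mispriming or template switching during reverse transcription. However, primers across a back-splice junction face away from each other on the ordinary transcript and should not amplify it. Template switching is usually rare, and would have to recreate this annotated junction often enough to dominate the signal.

The next step is to characterise the circle by sequencing the amplicon and showing that it resists RNase R while linear EPHB4 is degraded. The laboratory can then knock it down with junction-specific siRNAs in high-expressing lines and measure proliferation and invasion.

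The straightforward interpretation holds: the circular RNA is raised in all seven carcinoma lines relative to this control line.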